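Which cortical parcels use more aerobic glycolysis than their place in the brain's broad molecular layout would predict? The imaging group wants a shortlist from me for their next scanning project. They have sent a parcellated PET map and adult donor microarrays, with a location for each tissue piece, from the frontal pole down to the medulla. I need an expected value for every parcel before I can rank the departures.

These data come from dissecting structures that probably developed along shared axes, of which cortex shows only a stretch. Gradients learned from cortex alone could therefore leave ordinary trends in my residuals, producing false leads. I'll run partial least squares of standardized (|x|, y, z) on expression using every structure, without normalizing structures separately. Afterward I'll map roughly three component scores onto cortical parcels, regress glycolysis on them jointly, and rank the residuals. Since support for this choice is limited to one atlas, I'll compare both R² and the shortlist against a cortex-only fit.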